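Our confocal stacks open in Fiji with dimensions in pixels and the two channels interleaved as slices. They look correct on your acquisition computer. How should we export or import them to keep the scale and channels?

Open the original microscope file (such as .czi, .lif, .nd2 or .oir) through Bio-Formats. Most likely your stacks were exported as plain TIFFs, which can lose the calibration and channel layout that the acquisition software reads from the original.

1. Copy the native file from the acquisition computer, along with any companion files or folders. If you must export, choose OME-TIFF at the original bit depth.
2. In Fiji, choose Plugins, then Bio-Formats, then Bio-Formats Importer. Set the view to Hyperstack and the color mode to Composite, and leave Split channels unticked.
3. Check that you have separate channel and Z sliders. Under Image, then Properties, compare the pixel size and Z step with the acquisition software.
4. Save working copies using Fiji's own Save As Tiff, which keeps both scale and channels, and archive the originals.

If you only have the exported files, you can repair them without reimaging:

1. Choose Image, then Hyperstacks, then Stack to Hyperstack. Use the order xyczt, with 2 channels, 1 frame and half the total image count as slices. This fits channels that alternate with every image.
2. Scroll through Z to confirm that each channel shows the same stain throughout.
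3. In Properties, set the unit to microns and enter the pixel width, pixel height and voxel depth from the acquisition record. Voxel depth is the Z step, not the optical section thickness. Leave Global unticked, since it applies that scale to other images too.

For a whole folder taken with the same objective, zoom, frame size and Z step, capture the repair with the macro recorder and run it in batch, using nSlices/2 for the slice count.

If even the native file opens incorrectly, update Fiji and reimport with Display metadata ticked to see whether the calibration is being read. Any lengths or areas you have already measured will need converting from pixels, and intensities measured across both channels should be redone.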